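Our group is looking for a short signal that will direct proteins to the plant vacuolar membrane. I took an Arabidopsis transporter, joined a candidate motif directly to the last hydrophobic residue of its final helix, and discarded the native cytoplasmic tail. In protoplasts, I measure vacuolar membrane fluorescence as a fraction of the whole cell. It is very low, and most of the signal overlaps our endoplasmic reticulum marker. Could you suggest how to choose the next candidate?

Your fusion begins at the last hydrophobic residue, so any lysine or arginine that helped anchor that helix is gone. This could block endoplasmic reticulum exit for every candidate you try.

Find the first basic residue in the native tail. Make the truncation with and without it, each with and without your present motif, and remeasure the vacuolar fraction. Improvement that requires both suggests the motif was masked. This behavior is known from one animal receptor, so these constructs will test whether it extends to your transporter. Keep your candidate until then.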